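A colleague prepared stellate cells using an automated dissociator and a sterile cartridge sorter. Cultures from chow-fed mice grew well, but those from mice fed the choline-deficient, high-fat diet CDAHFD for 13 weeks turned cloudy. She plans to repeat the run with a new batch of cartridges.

New cartridges are unlikely to help, because the bacteria probably reached the liver from the gut before dissection. Add penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) to the dissociator tube and every subsequent buffer for both diets, and retain antibiotics during culture. Watch a buffer-only well alongside, and check the suspected source with liver 16S qPCR. When sorting, also look for fragile, green-autofluorescent cells rich in droplets. They seem to be stellate cells despite the fibrosis, though desmin, CD45 and F4/80 staining should test that.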